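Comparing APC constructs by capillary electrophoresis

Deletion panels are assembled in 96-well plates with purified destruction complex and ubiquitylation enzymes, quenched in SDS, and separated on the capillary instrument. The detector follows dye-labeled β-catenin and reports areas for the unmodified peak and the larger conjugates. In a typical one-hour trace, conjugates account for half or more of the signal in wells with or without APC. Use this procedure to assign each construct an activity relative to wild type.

Run the comparison with GSK3 partly inhibited. At full activity, the AXIN1-kinase complex uses much of the substrate without help, squeezing all constructs into a narrow range. Precise peak integration cannot widen a range that is limited by the reaction itself.

1. Dispense a master mix giving 150 nM AXIN1-GSK3β-CK1α, 100 nM neddylated SCF-βTrCP and 1 µM phosphatase-treated labeled β-catenin, with E1, UBCH5 and ubiquitin. Add 200 nM wild-type APC or buffer to paired rows, which define the assay's range.
2. Add CHIR-99021 across the columns from 0 to 20 µM, holding DMSO constant. Then add 5 mM ATP and quench aliquots after 15, 30 and 60 minutes. The rows separate because wells lacking APC lose proportionally more activity.
3. Integrate everything larger than di-ubiquitylated β-catenin and divide by total β-catenin area to obtain f. A higher cutoff would penalize active APC, which yields more but shorter chains. Labeled ubiquitin is unsuitable because it also reports free chains and modified APC.
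4. Select the condition with the highest wild-type/buffer ratio that leaves a quantifiable buffer signal and an unmodified peak. Look near 5 µM and 30 minutes for roughly sixfold stimulation. This optimum is not established across systems, so let your plate decide. Retitrate after changing kinase or ATP, with which the inhibitor competes.
5. Put that dose in every construct and reference well on three independently prepared plates, so that all scores share a baseline. Export [f(construct) − f(buffer)]/[f(wild type) − f(buffer)].
6. Include wells without AXIN1-kinase complex as negatives, because inhibited wells remain active. Blot for the phosphodegron to verify that ubiquitylation follows phosphorylation, and recheck the ranking at 60 minutes.
7. Group similar scores together, since small differences may not be resolved. Follow up normal scores in cells, because purified reactions miss defects that depend on other cellular factors.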